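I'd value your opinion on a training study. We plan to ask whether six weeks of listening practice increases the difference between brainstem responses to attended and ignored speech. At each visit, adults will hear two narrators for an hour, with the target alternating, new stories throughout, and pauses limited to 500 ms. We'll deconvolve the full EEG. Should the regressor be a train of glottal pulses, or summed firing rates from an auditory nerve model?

Take the nerve model, though that choice won't be enough. Both regressors follow an input that keeps falling silent, and another part of the system reacts strongly to those silences. Whenever a large, slow reaction tracks the input, deconvolution can deposit some of it under the early peak of interest. Anything that alters the slow reaction will then seem to alter the peak.

In your case, the cortex responds as speech stops and again as it resumes, even with a 500 ms limit, and it does so differently for attended speech. The resulting shift across zero lag is larger with glottal pulses, but occurs with both regressors. If practice changes cortical attention, you could announce brainstem plasticity without any having occurred.

At both visits, locate silences over 490 ms in each narrator's own track. Set the EEG to zero wherever either has one, without changing the timing, and derive both responses from that record. Note the fraction zeroed at each visit, since heavy masking can shrink responses, and check that the traces agree before zero.

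Also, alternating narrators doesn't equate the material. Within each visit, have every story heard once attended and once ignored, with the order counterbalanced.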